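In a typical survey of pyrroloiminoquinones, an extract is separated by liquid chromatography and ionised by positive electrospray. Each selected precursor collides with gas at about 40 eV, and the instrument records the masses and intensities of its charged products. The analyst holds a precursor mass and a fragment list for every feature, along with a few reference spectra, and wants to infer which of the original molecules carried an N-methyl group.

Collisions give an ion internal energy, which can break existing bonds or reorganise them before anything departs. An N-methyl compound can lose •CH₃ by cleavage. Yet methyl-free pyrroloiminoquinones can also lose •CH₃ (15.0235 Da) and CH₄ (16.0313 Da), apparently through a core rearrangement of unknown mechanism. Since both routes release the same formula, no mass accuracy can separate them.

Composition offers firmer ground. Replacing hydrogen with methyl adds CH₂, and rearrangement cannot change the precursor's total formula. For singly charged precursors, and for fragments retaining the substituted core, it follows that:

m/z = unsubstituted m/z + 14.0157 × methyl groups + 77.9105 × retained bromines.

Applying this relation takes five steps.

1. Formulas depend on accurate masses, so measure and correct the bias using known compounds.

2. A shift needs the right baseline, so identify the class. HCN and CH₃NO losses suggest unbranched makaluvamines, CO losses in similarly small molecules suggest damirones, m/z 249–251 suggests discorhabdins, and approximately 211.04 suggests tsitsikammamines.

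3. A methyl on the core travels with it, so require the increment in both precursor and core fragments. Expect 188.0818 to become 202.0975 for makaluvamines, and roughly 145.03 to become 159.05 for tsitsikammamines.

4. Mass does not reveal attachment, so consider O-methyl, S-methyl and residual side-chain carbon.

5. Assign "putative N-methyl" when formula and shifts agree or an N-methyl reference spectrum matches. Assign "putatively unmethylated" when such evidence supports a methyl-free molecule, whether or not it loses •CH₃. Leave all other features unassigned.

The arithmetic is exact, but the markers have thin experimental support. Putative 16,17-dehydro tsitsikammamines lack them, and discorhabdins have no established N-methyl marker. Test the procedure under your own conditions with methyl-free and N-methyl standards, such as makaluvamines I and A. Methyl-loss intensity is usable only if several standards of each kind separate cleanly within the class. Fixing the methyl's position requires NMR or a standard matching in retention time and spectrum.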